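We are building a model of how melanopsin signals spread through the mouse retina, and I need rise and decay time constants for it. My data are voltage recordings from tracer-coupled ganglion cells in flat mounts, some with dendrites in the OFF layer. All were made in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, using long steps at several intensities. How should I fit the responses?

Fit recordings made with 1 μM ACET added, even if that means collecting new ones. Your current drugs can let OFF signals through, most likely via GluK1 kainate receptors. The resulting hyperpolarization would subtract from the melanopsin response throughout the light, while recovery and bursting at offset would distort its decay. ACET antagonizes GluK1 and removes most of this component.

Establish first how much it affects your cells, since reports from different labs conflict and its size across cell types is unknown. Population spike data cannot rule it out. Record sequentially in control solution, L-AP4, added D-AP5 and DNQX, and added ACET, with time controls lacking ACET. Present 15-second steps over approximately 11 to 13.5 log photons/cm²/s. Reference the last five seconds of the lower voltage envelope to baseline, and review offset separately. Hyperpolarization below about 12 log photons/cm²/s is a useful warning.

Then fit the baseline-subtracted envelopes in ACET, starting with A(1 − exp(−t/τ)) from response onset and B exp(−t/τ) for the decay, using separate time constants at each intensity.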